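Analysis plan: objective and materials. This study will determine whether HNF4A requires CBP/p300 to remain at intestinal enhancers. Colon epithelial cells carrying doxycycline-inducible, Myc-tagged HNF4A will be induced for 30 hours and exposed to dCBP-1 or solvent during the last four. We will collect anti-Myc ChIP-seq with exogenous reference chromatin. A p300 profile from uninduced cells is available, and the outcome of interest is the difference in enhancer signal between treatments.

Samples will enter the primary comparison only if nuclear tagged HNF4A is equivalent between arms. The degrader may elevate transgene expression, allowing excess protein to offset weakened binding, and reference chromatin cannot correct this. Because evidence for the elevation is limited to one cell line, we will test for it by quantitative immunoblot on our full schedule.

If levels differ, doxycycline will be titrated in the degrader arm to match the solvent arm, ideally near physiological expression. Abundance and CBP/p300 depletion will be reconfirmed in every ChIP batch. Mismatched batches will be repeated. We will not divide signal by protein level, because binding may be nonlinear.

The endpoint will be the treated-to-solvent ratio of normalised signal, calculated separately for previously p300-rich and p300-poor sites. Peak number will not be an endpoint. A catalytic inhibitor experiment will face the same abundance requirement.

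Selective loss at p300-rich sites will support dependence. Retention, with matched protein and verified depletion, will indicate that CBP/p300 is largely unnecessary for maintenance over four hours.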